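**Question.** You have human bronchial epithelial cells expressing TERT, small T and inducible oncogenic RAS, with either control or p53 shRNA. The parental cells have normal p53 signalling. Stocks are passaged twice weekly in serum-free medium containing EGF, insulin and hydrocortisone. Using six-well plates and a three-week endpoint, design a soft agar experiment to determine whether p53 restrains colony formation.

**Model answer.** The default would be to carry over the stock medium, which is designed to make growth easy. However, a pathway that acts only when two inputs coincide appears unimportant if the experiment supplies just one. In HeLa cells, for instance, detection of double-stranded RNA in endosomes barely kills until another sensor shuts down protein synthesis.

Here RAS supplies one input, but p53 may also need the stress of scarcity before it blocks growth. Well-fed controls could then rival the knockdowns, and p53 would wrongly be judged irrelevant.

In similarly engineered mammary cells, continuous EGF, insulin and hydrocortisone can conceal the effect of p53 loss, and omitting them for the first three days uncovers it. Stress is the probable explanation, and transfer to bronchial cells needs testing.

I would therefore wash both lines and plate them in 0.35% agar over a 0.6% base, with inducer but without these supplements in either layer or the overlay. I would restore all three on day 3, and include continuously supplemented and uninduced wells. If controls stayed high, I would check for pituitary extract and lengthen withdrawal before accepting a negative.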